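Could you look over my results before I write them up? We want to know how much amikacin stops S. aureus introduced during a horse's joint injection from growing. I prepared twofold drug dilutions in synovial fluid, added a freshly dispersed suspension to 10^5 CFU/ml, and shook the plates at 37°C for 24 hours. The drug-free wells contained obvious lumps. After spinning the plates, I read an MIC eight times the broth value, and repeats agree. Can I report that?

Rejecting these plates because of the lumps would throw away a valid result. Aggregate size matters for scheduling when bacteria grow before the drug arrives, as in a model of established infection. In shaken synovial fluid, waiting roughly 6 hours gives 5–30 µm aggregates, while roughly 9 hours gives clumps you can see, possibly with a different drug response. Experience differs between labs, so verify those times by microscopy if you ever add a treatment arm.

Your amikacin was already in the wells when the dispersed cells went in. They had no earlier growth period in the fluid, so there was no preformed size to choose. That design suits your question about prevention, and the lumps simply show what untreated S. aureus does over a day.

Go ahead with the usual reading. Confirm that the sterility controls are clear, take the lowest concentration without visible growth, and report it beside the broth MIC. Synovial fluid alone commonly raises MICs about 4- to 32-fold, so eightfold is unsurprising. Describe the experiment as prophylaxis, with drug present at inoculation.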